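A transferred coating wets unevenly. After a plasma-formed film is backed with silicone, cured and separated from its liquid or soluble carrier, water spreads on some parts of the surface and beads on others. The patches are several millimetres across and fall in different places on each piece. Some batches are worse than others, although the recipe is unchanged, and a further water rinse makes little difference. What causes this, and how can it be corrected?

The beading patches are most likely bare silicone where the film is missing. Their random positions and resistance to rinsing fit gaps better than carrier residue. I would check these causes in order:

- The carrier left gaps, so film deposited there stayed stuck to the dish. Clean and oxygen plasma treat the dish just before filling, and apply soluble coatings more thickly.
- The film tore or drifted, letting silicone through. Liquid PEG should be only about 20 to 30 μm deep, probably so the film's wrinkles can rest on the floor. Flood the dish, drain it inverted and weigh what remains, aiming for 2.2 to 3.4 mg/cm². For other liquids, test several depths. Degas the carrier and silicone separately beforehand, pour gently from one edge, and let it gel at room temperature before heating.
- The film lifted during separation. Back it promptly after deposition, then soak the carrier off instead of peeling.

To tell these apart, photograph the carrier under glancing light before and after plasma exposure, and again after pouring. Then fog the released piece over warm water to map its wetting. Patches matching dry areas indicate poor coverage, angular gaps suggest tearing, and a film intact until release points to adhesion.

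If patches appear only after days, suspect migrating silicone oligomers, so cure fully and store under water. Log humidity, carrier mass and waiting times, which could explain the bad batches.

As a fallback, about 30 seconds of oxygen plasma will temporarily even out existing pieces, although it alters the coating chemistry.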